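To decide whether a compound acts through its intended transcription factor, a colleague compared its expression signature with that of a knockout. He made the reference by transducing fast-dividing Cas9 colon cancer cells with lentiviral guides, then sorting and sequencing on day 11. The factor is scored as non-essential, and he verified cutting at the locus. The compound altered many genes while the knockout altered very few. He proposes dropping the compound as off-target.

Rebuild the knockout reference at about day 4 before deciding on the compound. Day 2 would be the starting point for an essential factor.

His argument assumes that the day 11 profile captures what the factor regulates. Yet an edited pool can respond strongly on days 3–5 and return to baseline around day 7. Guide-positive cells that kept the factor may displace those that lost it, or the latter may compensate. Neither verified cutting nor the fitness score excludes this. Against a faded reference, even a perfectly selective compound would look off-target, so the mismatch settles nothing yet.

Such fading has not been found consistently, and he should look for it directly. Collect days 3, 5 and 7 as well, each with its own controls and a measure of protein loss. Take the earliest signature that three separate guides agree on, and correlate its fold changes with the compound's. Expect the knockout effects to be diluted, since only some cells are null. Poor agreement with a reproducible early signature would be better grounds for concern.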